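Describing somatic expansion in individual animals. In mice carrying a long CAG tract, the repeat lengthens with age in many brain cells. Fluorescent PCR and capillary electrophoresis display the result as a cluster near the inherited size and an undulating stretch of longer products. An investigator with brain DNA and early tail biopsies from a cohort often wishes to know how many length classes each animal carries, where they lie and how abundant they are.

Most people would amplify each sample once, fit curves to the undulations and record the parameters. An excellent fit, however, describes only that reaction. Another aliquot of the same DNA can yield peaks of different position and height, even at 75 ng, or about 10,000 genomes.

One possible reason is that few long templates take part in the first cycles. If N copies are added, a fraction e amplifies and a peak holds a share f, its sampling coefficient of variation is roughly 1/√(Nef). A class making up a tenth of 10,000 copies would fluctuate by about 3% with full participation, but by about 30% with 1% participation. Direct evidence is scarce and the mechanism is unresolved, so each laboratory should measure the variation itself.

Begin with about eight independent PCRs on each of a few typical samples, and obtain the standard deviation s of peak position or height. Repeated injection of one product shows the instrument's share of this noise. Next, perform at least three to five PCRs for every animal, each with its own capillary run. These counts are starting points, and a desired standard error d may require more, according to n = (s/d)². The pilot alone cannot establish which peaks are real in the other animals.

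Read inherited length and baseline width from the tail biopsy, expecting a standard deviation near two repeats at 120 units. Normalize the brain traces by area and fit Gaussians to the envelope over the stutter teeth, stopping at about 98% of the area. Match components between reactions with a tolerance well below their separation. Tabulate the mean and standard deviation of position, height and area, plus the number of reactions showing each component.

Finally, confirm in some samples that peaks stay put with threefold more DNA, and assess the underrepresentation of longer alleles using known two-length mixtures. Flag peaks that are intermittent or lost on averaging. When few persist, report the averaged distribution and expanded fraction.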